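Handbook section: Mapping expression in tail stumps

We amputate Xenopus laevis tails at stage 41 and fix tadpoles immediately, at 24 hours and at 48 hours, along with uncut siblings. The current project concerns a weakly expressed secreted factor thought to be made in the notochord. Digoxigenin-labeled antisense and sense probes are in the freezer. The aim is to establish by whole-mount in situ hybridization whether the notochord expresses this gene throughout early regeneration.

Establish your conditions on the healed stumps. Reagents cross into the notochord poorly unless a cut has opened it, and wound epithelium covers that opening within a day. Even with identical handling, a steadily expressed gene can therefore appear to switch on at amputation and then off.

1. Pilot proteinase K on healed stumps, beginning at 10 µg/mL and room temperature. Adjust concentration and temperature until the notochord stains while the wound epithelium and blastema survive, since overdigestion destroys the regenerate.
2. Digest the 24- and 48-hour samples for 15 minutes to help reagents reach the enclosed tissue.
3. Allow 10 minutes for every wash in PBS with 0.2% Tween, so that solutions have time to exchange.
4. Develop for about 24 hours in BM Purple with levamisole. Stopping when fresh cuts look ready can leave healed notochords falsely blank. Shorten development if matched sense controls darken.
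5. Run freshly cut tails under the ordinary protocol as a positive control. Put some through the longer one for comparison, although they may saturate.
6. Fix some uncut siblings and then cut their tails. Antisense-specific signal in these opened notochords must predate injury. Sense probes cannot test access, because they report only background and trapping.
7. Verify any apparent rise or fall with a reporter line or by hybridizing on sections. Slicing a stained whole mount cannot reveal RNA that the probe never reached. Quantitative RT-PCR checks the overall trend, but mixes notochord with other stump tissues.

Record where signal is detected, without converting darkness into abundance across time points, because access may remain unequal. These timings have only qualitative support, from one laboratory and two related, weakly expressed genes, and the contribution of each change is unknown. Use your pilot to check them. An abundant transcript may need less development.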